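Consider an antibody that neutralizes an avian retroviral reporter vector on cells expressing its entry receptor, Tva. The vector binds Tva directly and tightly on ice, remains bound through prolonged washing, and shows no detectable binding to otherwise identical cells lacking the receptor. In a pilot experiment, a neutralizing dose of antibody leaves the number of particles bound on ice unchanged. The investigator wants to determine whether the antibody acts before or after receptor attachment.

The first task is to establish what the binding signal represents. For viruses that attach in stages, such as cytomegalovirus, cold binding may largely reflect tethering to heparan sulfate. An inhibitor can spare that contact yet weaken firmer attachment at 37°C. Such systems need a warm binding arm, with penetration scored separately, before a block is called post-attachment.

In this example, cold binding is already firm and depends entirely on the entry receptor. No separate tether is masking the interaction of interest, so the conventional assay is appropriate.

1. Preincubate the vector for two hours at 37°C with buffer, a neutralizing dose of antibody, or a matched inactive antibody. Reserve part of each mixture to confirm neutralization.
2. Chill the mixtures and cells, then allow binding for 60–90 minutes on ice. Include receptor-negative cells to define background.
3. Wash with cold buffer, fix, and count particles per cell. Keep the input low enough that the signal still rises with the amount of vector added.
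4. Subtract background and divide the treated count by the control count. Repeat independently so that the uncertainty is small enough to reveal a meaningful reduction.
5. In separate wells, bind untreated vector on ice and wash. Add antibody, allow it to bind, then warm the cells and measure reporter expression at the usual time.

A binding ratio near one, together with strong neutralization by the same mixture, supports a block after receptor attachment. Inhibition of prebound vector strengthens that interpretation. Failure to inhibit prebound vector is less informative, since the antibody's target may become inaccessible at the cell surface.

If the pilot result holds, the investigator can report that the antibody spares receptor binding and acts at a subsequent step. Identifying that step as uptake, fusion or something later is a separate question.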